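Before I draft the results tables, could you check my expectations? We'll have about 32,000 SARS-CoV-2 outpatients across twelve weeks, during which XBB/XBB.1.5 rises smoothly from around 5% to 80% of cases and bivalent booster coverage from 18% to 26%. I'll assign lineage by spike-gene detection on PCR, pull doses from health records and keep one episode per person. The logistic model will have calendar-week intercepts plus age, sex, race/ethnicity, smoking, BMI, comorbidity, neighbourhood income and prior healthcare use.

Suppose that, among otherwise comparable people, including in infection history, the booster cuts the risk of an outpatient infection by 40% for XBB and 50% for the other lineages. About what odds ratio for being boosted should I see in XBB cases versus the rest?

Let's follow comparable people from the community into our table during one week. We start with some odds of being boosted. Among those who become XBB outpatients, those odds are multiplied by 0.60, and among those with other lineages, by 0.50. When we divide, coverage cancels and leaves 1.2. Any tendency of boosted people to seek testing cancels too, provided it is similar for both lineages.

Next we pool the weeks. XBB cases arrive later, when coverage is higher, which could push our crude ratio to roughly 1.4. Our weekly intercepts deal with that, since coverage moves only about 0.7 percentage points within a week.

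Then each specimen gets its label. Some spike-positive samples will be other BA.2 descendants, and a few weak XBB samples will lose their spike signal. If roughly a tenth of our XBB group is mislabelled, 1.20 becomes about 1.18, so we would need far heavier mixing to lose the result.

Finally we fit the model, and infection history gets left behind, although our assumed effects hold it fixed. It matters only to the extent that it both differs by booster status and favours one lineage. As a rough illustration, let's say 50% of boosted and 60% of unboosted cases were previously infected, and that prior infection raises the odds of XBB by half. Our estimate is multiplied by about 1.25/1.30, giving 1.15. To erase the effect, we would need something like a 30-point gap together with a doubling of the odds, which is unlikely. Adding documented infection is worthwhile, but we should expect only a small shift.

So we should draft for an adjusted odds ratio of about 1.2, with a rough 95% interval of 1.1 to 1.3. XBB cases will have about 20% higher odds of being boosted, reflecting a booster that protects against both groups but less well against XBB.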